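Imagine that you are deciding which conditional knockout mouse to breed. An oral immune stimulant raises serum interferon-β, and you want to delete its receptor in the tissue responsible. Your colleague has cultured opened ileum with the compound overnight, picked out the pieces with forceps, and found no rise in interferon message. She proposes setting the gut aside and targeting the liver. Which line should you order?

The forceps are what would catch a gut biologist's eye. After a night in culture, many villi have come loose, complete with their epithelium and immune cells. Forceps retrieve the wall and leave those behind. The whole interferon signal could have been lying in the dish, so you cannot yet rule out the intestine.

Before you spend a year breeding, repeat the culture. From each mouse, set up treated and control pairs with a Peyer's patch and pairs without one, since villi from the first kind may give the larger signal. Then harvest what is in the liquid. Spin the medium and rinses in the cold, trying 500 × g for five minutes, and confirm by microscopy that you are recovering villi. Extract pellet and wall individually, or the wall's transcripts will dilute any rise. Compare each with its own control fraction.

Will the villi be the answer? The evidence is slim, and other stimuli act mainly in patches, so sample those too. If any fraction responds, the gut stays on your list, and you should identify the responding cells before ordering a line.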